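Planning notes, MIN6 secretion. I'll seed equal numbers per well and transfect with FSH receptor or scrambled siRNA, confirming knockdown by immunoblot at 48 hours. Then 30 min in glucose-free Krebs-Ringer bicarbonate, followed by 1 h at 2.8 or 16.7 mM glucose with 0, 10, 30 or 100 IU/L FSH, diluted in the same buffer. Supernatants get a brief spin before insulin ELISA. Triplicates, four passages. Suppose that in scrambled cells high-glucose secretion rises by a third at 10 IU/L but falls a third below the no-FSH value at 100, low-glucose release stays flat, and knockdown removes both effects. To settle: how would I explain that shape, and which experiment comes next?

Both effects disappear with knockdown, so both depend on the receptor. Could the fall at 100 IU/L just reflect fewer healthy cells? That would require losing or disabling roughly a third of them within an hour, which is implausible for this hormone exposure. Damaged cells would also spill insulin, whereas low-glucose release is flat at the same doses. An hour is likewise far too short for growth to explain the rise. I can read this as regulated secretion.

The rise fits Gαs coupling, since cyclic AMP amplifies glucose-triggered exocytosis but does little at 2.8 mM glucose. Desensitisation at the high dose would mainly bring secretion back towards the no-FSH value. Falling below it points to active inhibition, and the obvious candidate is Gαi/o recruitment at higher receptor occupancy, which would lower cyclic AMP and restrain exocytosis.

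That gives a clear prediction. Blocking Gαi/o should remove the high-dose suppression while sparing the low-dose rise. If suppression persists, I would turn to β-arrestin or another inhibitory route.

My working explanation is therefore a biphasic receptor response, with Gαs dominating at low FSH and Gαi/o at high FSH. Next I will repeat the dose series with and without overnight pertussis toxin, at about 100 ng/ml, measuring insulin and cyclic AMP and comparing each arm with its own no-FSH control.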